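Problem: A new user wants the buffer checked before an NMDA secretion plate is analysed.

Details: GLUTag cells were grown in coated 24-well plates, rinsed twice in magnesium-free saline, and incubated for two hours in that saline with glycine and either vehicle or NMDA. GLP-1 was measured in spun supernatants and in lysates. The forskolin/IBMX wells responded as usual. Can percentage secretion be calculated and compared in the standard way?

Answer: Yes. Magnesium-free saline is a concern for established primary gut crypts, which can lift off the plate rapidly in it, probably because their integrins need Mg²⁺ to grip the matrix. The resulting loss of lysate can look like extra secretion. This plate holds GLUTag cells, which keep normal viability and basal secretion without Mg²⁺. The buffer is therefore a sensible choice, since it relieves the block that Mg²⁺ places on NMDA channels at resting potentials.

Proceed as follows.

1. Convert each GLP-1 concentration to an amount, allowing for sample volume and dilution.
2. Calculate 100 × supernatant / (supernatant + lysate) for each well.
3. Compare the NMDA wells with the vehicle wells from the same plate, which received the same saline and glycine.
4. Make the routine check that total hormone is similar across treatments, and repeat on independent passages before drawing a conclusion.

There is no need to titrate magnesium or to rerun the plate with it restored. Adding it back would only make a receptor response harder to detect.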